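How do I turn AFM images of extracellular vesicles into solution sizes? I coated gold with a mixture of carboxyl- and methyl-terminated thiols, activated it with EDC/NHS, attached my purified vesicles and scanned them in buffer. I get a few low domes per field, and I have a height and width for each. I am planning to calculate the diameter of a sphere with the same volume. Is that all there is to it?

The methyl groups in your monolayer are what catch my eye. Hydrophobic contact combined with direct amide anchoring probably pulls membranes flat, and diameters can come out around half the true value even after volume conversion. If vesicles burst or the large ones never stick, the missing volume is not in your images.

Try poly-L-lysine/glutaraldehyde on mica. Despite the polycation, it tends to hold more vesicles and keep them taller.

1. Cover freshly cleaved mica with 100–200 µL of 0.01% (w/v) poly-L-lysine.
2. Follow with 100–200 µL of 0.2% aqueous glutaraldehyde.
3. Add about 15 µL of vesicles in amine-free buffer.

Each step takes 30 minutes and ends with a thorough PBS rinse at pH 7.2. Image under PBS within a day, tapping with a cantilever near 0.1 N/m.

For about 100 particles, calculate (D²H)^(1/3), where H is height and D is tip-corrected width at half height. The evidence for this surface preference is limited, so size the same stock by electron microscopy and keep whichever surface agrees better.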